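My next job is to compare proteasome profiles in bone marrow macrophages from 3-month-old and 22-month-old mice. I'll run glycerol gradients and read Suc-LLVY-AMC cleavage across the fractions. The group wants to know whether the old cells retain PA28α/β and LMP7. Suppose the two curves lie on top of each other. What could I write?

I could claim only similar cleavage. PA28 powerfully activates purified cores, yet its absence barely shows in these fractions. Missing LMP7 lowers the gradient signal without reducing cores, but that varies between labs, with unchanged or much higher activity in other preparations. Matching curves would therefore vouch for neither protein.

I need wild-type cells and both knockouts, verified by blot and assayed at equal protein across independent cultures, to see what my gradients detect. I'll blot both age groups for PA28 and LMP7 and base my answer on those bands.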